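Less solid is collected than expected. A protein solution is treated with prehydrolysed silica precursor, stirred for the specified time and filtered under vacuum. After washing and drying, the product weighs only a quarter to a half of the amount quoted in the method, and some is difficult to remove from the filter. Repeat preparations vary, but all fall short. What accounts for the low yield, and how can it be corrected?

Most likely, too little silica is forming filterable particles, with further losses on the filter. To distinguish the two, dry and weigh the product on a preweighed filter. If the mass is still low, measure the filtrate's pH and protein content, and centrifuge a sample at 15,000 g for 15 minutes.

1. The precursor may be poorly hydrolysed, especially if it looks cloudy or oily. Stir it vigorously with the acid until it forms one clear phase, then use it promptly.
2. The pH or protein charge may be unsuitable, leaving protein in solution. Acidic precursor can overwhelm weak buffer, so check that the mixture stays near pH 7. Proteins with a pI below about 7 can precipitate negatively charged silica poorly in Tris at pH 7. For these, try a 1 mL reaction in 50 mM glycine, pH 7.4, watching the pH because glycine barely buffers there. It may not suit every protein, so assay the supernatant. If capture stays low, try Tris with 20 mM CaCl2 or 0.1 to 0.5 mg/mL polyallylamine.
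3. Fine particles may be passing through, in which case the filtrate will give a pellet. Stir for another 30 minutes and collect by centrifugation.
4. Product may be lodged in the filter. Use a smooth membrane, or wash and dry it in a preweighed centrifuge tube.

If yields stay low, run lysozyme at 1 mg/mL in 50 mM Tris, pH 7, as a control. Success points to your protein, while failure calls for fresh precursor and buffer. Match the method's drying conditions too, since air-dried silica retains considerable water.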